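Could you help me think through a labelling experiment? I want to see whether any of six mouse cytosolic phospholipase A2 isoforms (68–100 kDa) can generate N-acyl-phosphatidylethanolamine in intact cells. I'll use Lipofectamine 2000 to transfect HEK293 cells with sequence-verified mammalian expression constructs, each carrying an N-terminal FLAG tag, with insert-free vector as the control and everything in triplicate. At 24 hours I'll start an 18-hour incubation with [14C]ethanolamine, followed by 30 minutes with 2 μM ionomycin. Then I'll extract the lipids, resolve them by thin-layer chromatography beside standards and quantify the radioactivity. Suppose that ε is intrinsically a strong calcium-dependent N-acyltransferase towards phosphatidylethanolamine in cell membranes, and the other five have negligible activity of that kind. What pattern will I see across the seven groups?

Cells incorporate [14C]ethanolamine into phosphatidylethanolamine (PE), so after 18 hours every group will have a well-labelled substrate pool. Ionomycin then raises cytosolic calcium, allowing a calcium-dependent N-acyltransferase to move an acyl chain from another phospholipid onto PE's amino group. The resulting N-acyl-PE keeps the label and runs well ahead of PE on silica.

An isoform could look inactive because its construct made no full-length protein. However, the five inactive isoforms would give the same result either way, and there is little reason for ε to fail, since HEK293 cells readily express proteins of this size from verified constructs. An anti-FLAG blot of parallel wells would document expression when you report the negatives.

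You should therefore see one group stand out. The ε cells will give a strong radioactive N-acyl-PE band in all three replicates, probably with some extra N-acylethanolamine from downstream hydrolysis. The other five will resemble empty vector, with a faint or undetectable N-acyl-PE band. PE will remain the dominant labelled lipid in all seven groups.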